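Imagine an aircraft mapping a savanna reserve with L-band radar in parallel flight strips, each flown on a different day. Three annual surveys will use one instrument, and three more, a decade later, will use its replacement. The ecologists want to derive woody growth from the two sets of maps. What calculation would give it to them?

Assume that measured power is P = W × G × E, where W is the woodland response, G the instrument gain, and E the effect of conditions on that strip's day. Then P₂/P₁ = (W₂/W₁)(G₂/G₁)(E₂/E₁). A simple comparison counts the last two factors as growth.

Stripes and sensor offsets are known in ALOS and ALOS-2 mosaics of southern African woodland, where experience shows that moisture does not wholly account for sensor differences. For an aircraft, they are something to check.

At stable sites, assume W₂/W₁ = 1. Their average late-to-early ratio estimates the shared offset, so divide later power by it. Any real average growth at those sites vanishes too.

E still varies by strip. Compare all nine early–late pairs, mask strips showing anomalous change, and calculate each period's composite as Σ(nP)/Σn, where n counts a year's surviving pairs locally. Bias common to a whole period remains.

This algebra does not establish that screening beats plain averaging or moisture correction. Try each on calibrated data, and adopt the one that best reduces seams and change at held-out stable sites without erasing clearings.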